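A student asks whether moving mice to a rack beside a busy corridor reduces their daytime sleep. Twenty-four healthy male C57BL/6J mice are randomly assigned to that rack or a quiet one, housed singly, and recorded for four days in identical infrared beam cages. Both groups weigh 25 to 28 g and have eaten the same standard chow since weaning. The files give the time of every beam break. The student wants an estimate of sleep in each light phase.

Question 1. The usual approach scores at least 40 seconds without a beam break as sleep, but it can erase a real group difference. When does that happen?

It happens when diet-induced obese mice are compared with lean ones. Obese mice sleep roughly one to two hours more per day by EEG, yet beam scoring can show no difference, whether the cutoff is 20, 30, 40 or 50 seconds. A recent diet change is another warning, because sleep can change without a matching change in activity. In those cases, counts should be reported as locomotor activity and sleep measured by EEG/EMG.

Question 2. Does that problem affect the comparison between racks?

It does not. Both groups are lean, share the same weight range and have stayed on one chow since weaning. Neither obesity nor a diet switch is present. In healthy lean mice, the 40-second rule agrees with EEG about 90% of the time, so the student can reasonably use it on the existing files.

Question 3. How should the student carry out the analysis?

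First, confirm that every cage logged continuously, so that a recording gap is not mistaken for stillness, and exclude the same settling-in period for all animals. Second, calculate the intervals between successive beam breaks for each mouse. Third, score every interval of 40 seconds or longer as sleep and the remaining time as wake. Fourth, total the sleep within each light and dark phase, dividing any interval that spans a lighting change between the two. Fifth, average across days to obtain one value per mouse per phase. Finally, compare the groups with the mouse as the unit of analysis, giving the difference in daytime minutes with a confidence interval. The report should describe the outcome as sleep estimated from inactivity and state the cutoff.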